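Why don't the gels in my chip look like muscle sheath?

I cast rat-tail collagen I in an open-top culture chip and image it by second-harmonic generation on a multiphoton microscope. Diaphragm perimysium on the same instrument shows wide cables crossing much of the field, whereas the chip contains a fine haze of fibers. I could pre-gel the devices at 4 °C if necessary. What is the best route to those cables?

Keep the chips at 37 °C and add a crowder. Fiber size is set during assembly, whichever microscope you use, and cold gelation is unlikely to match the bundles produced by 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy.

Aim for about 200 mg/mL final PEG, testing either side because that figure assumes a 2.5 nm hydrodynamic radius. Bring 2.25 mg/mL collagen to pH 7.5, combine it 1:1 with a twofold PEG stock in PBS, and load promptly. After an hour of warmth, exchange the PBS twice to clear soluble polymer.

Molecular weight is your main adjustment. With occupancy held constant, 35–300 kDa produces intermediate fibers and 1000 kDa produces short microfibers, possibly because viscous solutions impede assembly. Your present uncrowded mix sits at the finest end.

The supporting evidence covers just one rat-tail system, so run the same ridge detection on chip and diaphragm images, with a field large enough to avoid clipping cables. Also check stiffness, which may rise severalfold, before crediting architecture for any cell response.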